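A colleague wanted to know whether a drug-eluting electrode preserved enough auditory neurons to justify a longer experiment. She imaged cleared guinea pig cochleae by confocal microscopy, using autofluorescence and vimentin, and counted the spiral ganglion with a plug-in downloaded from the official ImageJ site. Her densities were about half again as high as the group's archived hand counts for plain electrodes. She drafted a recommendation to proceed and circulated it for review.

The recommendation should wait, because the software alone could produce this apparent benefit. Her counter, ITCN, comes in two versions, and the one she downloaded reportedly fixes the detection threshold at 0.0. Faint peaks probably pass as neurons, so totals run roughly 60% above hand counts even with well-chosen size settings. Only her treated group received that boost.

She should recount both groups at threshold 0.1 with the version from UC Santa Barbara's Center for Bio-Image Informatics. Failing that, she can multiply her automated whole-cochlea densities by 0.63 and leave the hand counts alone. A treated-to-control ratio of 1.5 then becomes about 0.95, which gives no sign of protection.

The multiplier is approximate and has not been widely validated. Before committing more animals, she should have someone count matching areas from each turn blind, divide the manual total by the automated total, and use that value instead. Any claim about protection near the electrode needs a separate factor for each turn. The revised draft should identify the download source, threshold and adjustment.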